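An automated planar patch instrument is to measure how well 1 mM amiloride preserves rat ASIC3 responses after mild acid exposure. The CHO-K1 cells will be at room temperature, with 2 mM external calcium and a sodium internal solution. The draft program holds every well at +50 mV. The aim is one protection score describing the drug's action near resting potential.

Each well's peak is approximately N × i × P × A, the product of channel number, unitary current, test open probability and available fraction. Dividing a drug-free pH 6 response after conditioning by one from pH 8, at the same voltage, leaves A. Therefore:

protection(V) = A(drug, V) − A(control, V)

Normalization cancels driving force, but leaves any voltage dependence of the drug's action. Here that is large. Amiloride displaces steady-state desensitization roughly half a pH unit at −70 mV, yet barely a tenth at +50 mV with sodium inside.

So program both voltages with identical internal solution and calcium. Condition for 20 seconds near pH 6.9, with and without amiloride, and include longer exposures because the drug slows onset. Accept runs showing similar control availability at both voltages and protection at −70 mV.

Is this certain to isolate the cause of a lost score? No. Matching solutions makes voltage the only difference, but sodium could still help produce the loss, which takes a potassium comparison to check. For the resting score, use the −70 mV wells.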